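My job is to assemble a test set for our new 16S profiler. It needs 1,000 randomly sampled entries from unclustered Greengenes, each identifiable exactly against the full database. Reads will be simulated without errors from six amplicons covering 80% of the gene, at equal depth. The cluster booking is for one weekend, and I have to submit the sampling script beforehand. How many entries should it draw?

Sequencing error is the obvious worry, but these reads won't have any.

What bothers me more is the temptation to turn the fraction of each record that I read into the fraction of records that I can recognise. Those are different quantities. Recognition requires beating every other record, and where a collection holds swarms of almost identical ones, there are many chances for one to differ only in the gaps. Reading more eliminates rivals quickly, but the last survivor still denies me an identification.

My gaps are the unread fifth of the gene, and unclustered Greengenes supplies the swarms. If I guessed that two thirds would be usable and drew 1,500, I'd end up with about 600. If I left the others in, I'd blame the profiler for ties that no program could break.

The rate to plan from is about 40% for six such regions, compared with about 20% for V4. Best of all, I can count it first. I'll run in silico PCR on every distinct entry, allowing two mismatches per primer, keep the read bases without primers, and group matching entries, with failed amplification as its own state. The fraction that amplify and are alone is p.

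For 99% assurance, I need the smallest N with Np − 2.33√(Np(1−p)) ≥ 1,000. That is about 2,720 at p = 0.39. If the count isn't ready, I'll assume 0.35, draw 3,030, and check each against the whole database.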